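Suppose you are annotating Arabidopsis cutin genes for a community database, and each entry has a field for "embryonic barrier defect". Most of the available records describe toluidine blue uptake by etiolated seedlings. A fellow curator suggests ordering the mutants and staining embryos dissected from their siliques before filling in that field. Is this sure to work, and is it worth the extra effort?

**Can embryos really give a different answer from seedlings?**

Yes. At least one Arabidopsis cutin-biosynthesis mutant has leaky etiolated seedlings, yet its fully expanded, immature embryos stain about like wild type. A seedling record alone could therefore place a defect in the wrong stage.

**Does staining embryos reveal a leak before germination?**

Yes, provided stages match and the controls work. Wild-type uptake first drops noticeably at mid torpedo and continues downward, so a younger embryo can look defective. Dissect fully expanded, immature embryos of the mutant, wild type and leaky ale1-4 together, discarding injured ones. Immerse them for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween-20, then rinse five times in tap water. Once wild type excludes dye and ale1-4 stains, score about 30 per line.

**Do pale embryos prove that the cuticle is normal?**

No. One minute could miss a mild defect, so stain fresh embryos for longer beside wild type. Enter "embryonic barrier defect" where mutant embryos take up more dye, and "leakage detectable only later" where only seedlings do.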